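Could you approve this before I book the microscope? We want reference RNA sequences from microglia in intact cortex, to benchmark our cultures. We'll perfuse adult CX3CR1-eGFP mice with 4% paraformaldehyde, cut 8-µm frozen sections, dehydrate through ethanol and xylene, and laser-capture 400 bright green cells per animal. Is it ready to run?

One step is there only to protect a signal from later processing. Strong signals often outlast harsh handling, since detection needs only a remnant. Detergent gels, for instance, look certain to strip short DNA from lightly fixed p53 protein, yet detectable DNA stays with it, for unknown reasons.

Your protective step is the paraformaldehyde, and it will leave your reference with less RNA, of poorer quality.

Bright soluble eGFP stays identifiable through ethanol and xylene without fixation if you use sucrose, although plain freezing usually leaves it faint. Perfuse with 20 ml each of PBS and then 20% sucrose, soak overnight in 30% sucrose, and freeze in −40 °C isopentane. Check one dried slide for visible cells and an RNA integrity number above 8, then book your sessions.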